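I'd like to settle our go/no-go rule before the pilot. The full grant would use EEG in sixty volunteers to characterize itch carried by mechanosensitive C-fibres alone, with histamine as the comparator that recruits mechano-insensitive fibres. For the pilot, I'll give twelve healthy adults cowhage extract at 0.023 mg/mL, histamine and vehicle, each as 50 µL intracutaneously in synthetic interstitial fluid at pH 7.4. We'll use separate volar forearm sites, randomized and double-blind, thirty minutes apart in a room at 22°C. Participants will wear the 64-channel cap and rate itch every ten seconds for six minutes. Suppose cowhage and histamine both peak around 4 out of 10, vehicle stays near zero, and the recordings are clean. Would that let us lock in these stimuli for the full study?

Those results would show two equally itchy, recordable stimuli, but your grant needs one of them to spare mechano-insensitive fibres. Could the pilot pass without that being true?

Carryover doesn't worry me much, since thirty minutes is long relative to most of this itch and the sites are separate and randomized. Near-zero vehicle ratings argue against the needle, volume or pH causing the sensation.

Delivery is harder to dismiss. Cowhage's reputation for selectivity comes from spicules, which deposit tiny amounts near the epidermal endings. You are injecting 1.15 µg of extract in 50 µL, equivalent to a sphere over 4 mm across, against an epidermis typically 0.1 mm thick. Much of it will bathe the dermis, including mast cells and mechano-insensitive endings.

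Might it be too dilute to matter? If it were all a protease of roughly 35 kDa, it would be about 0.7 µM. The active fraction is unknown, but a dose sufficient to excite one population can't be assumed inert to its neighbours. Nor need the extra recruitment be large, because a few mechano-insensitive fibres with broad territories could contribute appreciably. Matched ratings and clean EEG would look the same either way.

What would differ is the skin. Those fibres drive the spreading axon-reflex flare, typically centimetres across with histamine and minimal with cowhage spicules. That is readily distinguished from a bleb a few millimetres wide, and you already have positive and negative controls.

So no, I'm confident those results alone shouldn't lock in the stimuli, though mixed recruitment is only a risk. Add laser Doppler or speckle imaging of flare to the same twelve sessions. Go if histamine flares clearly while cowhage stays within a preset margin of vehicle, treating that as support for selectivity rather than proof. If cowhage produces a spreading flare, don't take the injection into the full study.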